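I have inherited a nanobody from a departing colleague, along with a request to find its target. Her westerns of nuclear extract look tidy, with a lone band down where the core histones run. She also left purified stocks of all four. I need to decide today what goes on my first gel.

My instinct is one histone per lane, but does one band mean one polypeptide? Not necessarily. Overlapping partners may reassociate after transfer, so a nanobody needing H2A–H2B could stain extract and miss every single histone. I'll therefore add H2A plus H2B and H3 plus H4, matching each histone's amount throughout and copying her running conditions. I don't know how common this is, but two lanes cost little. If only a pair reacts, I'll check that overlaying soluble partner restores binding to each blotted subunit, and that ELISA detects only the complex.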